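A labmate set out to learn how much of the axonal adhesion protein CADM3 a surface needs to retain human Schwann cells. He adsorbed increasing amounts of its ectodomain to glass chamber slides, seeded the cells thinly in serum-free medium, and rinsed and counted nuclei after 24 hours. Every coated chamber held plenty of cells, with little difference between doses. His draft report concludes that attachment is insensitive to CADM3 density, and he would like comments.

Glass in a cell culture is an adhesive surface in its own right. Cells apparently furnish it with shed proteins, and sparse seeding, serum-free medium and a one-day incubation do not reliably prevent this. His counts could therefore be flat whether CADM3 matters greatly or not at all. Very strong promoters can show through such a background, while subtler effects disappear.

The evidence comes from a different protein and culture system, and laboratories disagree, so he should check how well his Schwann cells hold on to bare glass.

The essential repair is to make CADM3 the only thing available to bind. He should start with hexagonal patterns of gold dots about 5 nm across, prepared by block copolymer micelle nanolithography and verified batch by batch with electron microscopy. Suitable starting spacings are 30, 55, 70, 85 and 140 nm. If each dot holds one protein, the number per µm² is 1.155 × 10⁶/d² for spacing d in nanometers. The series should run from around the native membrane density down to where cells no longer attach.

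Next he should passivate the remaining glass with polyethylene glycol (PEG) silane, put thiol-nitrilotriacetic acid on the gold, and load it with nickel. The ectodomain needs a His tag at its membrane-proximal end so that it faces the cells. He should apply it at 1 µg/mL in PBS overnight at 4°C, and seed after five washes lasting 15 minutes apiece.

PEG without ligand must remain essentially free of cells, and both antibody staining and cells should stop where the pattern ends. Laminin will confirm that the cells can attach. He should look for a threshold as well as a slope, filling in spacings near abrupt changes, and note that tethering also alters orientation and uniformity.

If patterns are unavailable, he cannot assume that albumin blocking will do. Any substitute earns trust only when its ligand-free control stays empty for the full 24 hours.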